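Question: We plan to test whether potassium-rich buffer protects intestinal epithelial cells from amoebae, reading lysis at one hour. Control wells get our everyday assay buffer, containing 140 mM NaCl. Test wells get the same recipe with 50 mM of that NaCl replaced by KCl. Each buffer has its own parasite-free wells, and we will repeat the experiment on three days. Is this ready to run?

Best answer: Many people would ask whether potassium itself damages the cells, but your parasite-free wells cover that.

I looked harder at the reference condition, because a control that acts like the treatment makes a real effect look small. In Chlamydia-infected cultures, for example, merely giving control wells fresh medium weakens the histone marks that a test compound is supposed to reduce.

The equivalent in amoebic assays is adding 50 mM NaCl or choline chloride, which can itself block most killing and conceal potassium's advantage. Such designs need every salt titrated and their potencies compared.

For that to happen, though, the control has to receive extra salt. Yours receives none. You introduce potassium by replacement, so your comparator is the ordinary buffer, and killing there is by definition the full, untreated amount.

Run it as written. Subtract each buffer's spontaneous release, set killing in the everyday buffer to 100%, and report how much remains in the potassium-rich one.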